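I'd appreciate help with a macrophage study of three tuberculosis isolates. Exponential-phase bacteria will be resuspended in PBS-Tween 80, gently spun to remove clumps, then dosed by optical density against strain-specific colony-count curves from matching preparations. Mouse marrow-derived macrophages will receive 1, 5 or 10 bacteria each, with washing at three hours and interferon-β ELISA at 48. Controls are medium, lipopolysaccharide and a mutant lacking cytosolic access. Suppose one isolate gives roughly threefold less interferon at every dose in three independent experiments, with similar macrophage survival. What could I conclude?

The comparison depends first on whether equal nominal doses contain equal numbers of live bacteria. Isolates differ in clumping and viable count per unit of optical density, so errors from a shared conversion would not cancel. Your strain-specific curves from matching, declumped preparations address that directly. If interferon rises roughly in proportion to dose, you would need a persistent threefold dosing error, and a larger one if the response is flattening. That is unlikely across three independent preparations.

The calibration doesn't cover what happens after addition, since one isolate could be taken up less readily or grow more slowly inside the cells. Again, this would require a severalfold difference in load to explain the whole result, and nothing you describe points to one. Your dose series helps here: if the weak isolate at ten bacteria per cell remains below the others at five, even doubling its input fails to close the gap. A lower plateau would argue more strongly still against load. Similar survival also makes loss of producing cells a poor explanation.

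You could conclude that this isolate reproducibly induces about threefold less interferon-β for a given viable inoculum in these macrophages, most likely through a real biological difference. Colony counts after the wash and at 48 hours would let you extend that to induction per intracellular bacterium. The mechanism remains open, and resemblance to the mutant would not by itself show that the isolate has reduced cytosolic access.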